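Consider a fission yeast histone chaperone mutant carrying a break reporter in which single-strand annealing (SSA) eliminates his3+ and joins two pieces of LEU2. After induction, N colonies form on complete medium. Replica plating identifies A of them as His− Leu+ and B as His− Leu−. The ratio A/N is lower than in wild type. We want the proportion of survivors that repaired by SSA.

A colony enters A only if it both acquires the product and grows on the replica. Suppose S colonies have the product and a fraction g of them grow. Then A = gS, so a low A/N could reflect either less SSA or poorer detection. Repeating the plating cannot separate these.

The other (1 − g)S colonies fall into B. Writing their share of B as f gives:

S/N = (A + fB)/N.

Calling B end joining silently sets f to zero, although it can approach one. Evidence on how often that happens is slight, so estimate f for each strain. Sequence at least 10–20 B colonies from the complete plate, with parental and Leu+ controls, and take the fraction showing intact LEU2 without the intervening DNA. Failed amplifications remain unresolved, and end joining needs its own observed junction. Attach a binomial interval and correct for uninduced background.

S/N contains neither survival nor time, so report those separately. For timing, divide junction qPCR at each time by the strain's late value, and compare with break-site qPCR relative to an uncut locus, since product cannot precede cutting.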